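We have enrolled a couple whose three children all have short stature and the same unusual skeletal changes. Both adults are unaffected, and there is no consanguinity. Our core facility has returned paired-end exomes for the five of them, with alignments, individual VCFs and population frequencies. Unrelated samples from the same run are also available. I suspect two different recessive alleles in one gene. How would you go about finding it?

Each genotype in your files is a software judgment about a pile of reads. In low-complexity sequence, polymerase slips and reads align in several ways, so a true carrier may be reported as missing or as homozygous reference. If that happens in either adult, a query requiring one allele from each will drop your gene without warning. I would therefore work in this order.

1. Set the parents aside. Across all genes, known or unfamiliar, find those with two or more rare heterozygous coding or splice-region variants present in all three children. Don't exclude a variant beside a repeat over a single database homozygote, which may itself be miscalled.
2. Bring the parents back and record who was called with each variant: father, mother, both or neither. Review pairs from opposite parents first, and keep those with an unexplained member.
3. Give those unexplained variants the most care. Independent new mutations in three children are implausible, so consider an overlooked carrier, a mosaic parent or a technical artifact. Load all five alignments, whatever the genotype quality, and compare depth, alternate reads, strand balance and adjacent indels. A parent whose reads match the children's probably transmitted it. Low depth leaves the question open, while a matching signal in your unrelated samples points toward an artifact.
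4. Dismiss a pair for its inheritance only if the reads justify it, for example when one healthy parent plainly has both changes and the condition is fully penetrant.
5. Sanger sequence the remaining candidates throughout the family, and examine RNA if splicing may be affected.

Search separately for homozygous variants and deletions, and remember that this cannot restore an allele missed in the children. Support for the approach comes from a single family, and whether joint genotyping would prevent the problem is unsettled. To assess your own data, tally convincing shared variants lacking any parental call, within and outside repeats, and account for every gene the strict query would remove.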